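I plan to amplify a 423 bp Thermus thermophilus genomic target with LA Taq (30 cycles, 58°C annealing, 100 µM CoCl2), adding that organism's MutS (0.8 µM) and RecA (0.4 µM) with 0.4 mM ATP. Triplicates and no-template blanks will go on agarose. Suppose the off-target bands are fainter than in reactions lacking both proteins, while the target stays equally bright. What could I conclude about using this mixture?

The informative feature is that the off-target bands fade while the 423 bp band holds. General inhibition of the polymerase would tend to reduce the target too, so this pattern, repeated across triplicates with clean blanks, points to better discrimination between correct and incorrect priming. That fits the proteins' activities: RecA promotes pairing of primers with homologous sequence, and MutS binds mismatched duplexes and can obstruct their extension.

The ATP deserves a moment's thought. RecA needs it, but ATP can also convert mismatch-bound MutS into a sliding clamp that leaves the mismatch, and 0.4 mM is enough to bind. However, that would weaken suppression, pushing the result toward no difference. It could not create the improvement you see. At most, the mixture is working less well than it might, and the gel already reports its net performance with ATP present.

The comparison tests the additives together, so it does not apportion the benefit between MutS and RecA, and an endpoint band after 30 cycles indicates final yield more than amplification efficiency. Neither point affects the practical decision.

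You could conclude that 0.8 µM MutS and 0.4 µM RecA with 0.4 mM ATP reduce nonspecific amplification without visibly reducing target yield in this LA Taq reaction, at 58°C annealing with 100 µM CoCl2. The mixture is worth using for this target.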